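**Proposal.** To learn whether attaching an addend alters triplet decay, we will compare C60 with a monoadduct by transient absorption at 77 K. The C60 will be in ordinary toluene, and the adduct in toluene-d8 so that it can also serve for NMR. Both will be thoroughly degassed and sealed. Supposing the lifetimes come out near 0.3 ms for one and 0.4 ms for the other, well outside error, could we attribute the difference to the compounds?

**Review.** Unequal oxygen quenching would be the standard criticism, and degassing and sealing both tubes meets it.

The comparison does change the host along with the molecule. Since losses to the host add to a molecule's own, that can be misleading: a hydrogen-free fullerene triplet lasting a few tenths of a second can live about a third longer in deuterated toluene, probably because the solvent's vibrations become less effective at draining it.

That requires total decay slow enough for about 1 s⁻¹ to matter. Your supposed lifetimes correspond to roughly 3,300 and 2,500 s⁻¹. The gap is some 800 s⁻¹, hundreds of times that solvent isotope contribution, which would move either lifetime by well under 0.1%. Fast intrinsic decay dominates both samples.

You could therefore assign the difference to the compounds. Keep the solvents as proposed, and compare the fitted lifetimes directly.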